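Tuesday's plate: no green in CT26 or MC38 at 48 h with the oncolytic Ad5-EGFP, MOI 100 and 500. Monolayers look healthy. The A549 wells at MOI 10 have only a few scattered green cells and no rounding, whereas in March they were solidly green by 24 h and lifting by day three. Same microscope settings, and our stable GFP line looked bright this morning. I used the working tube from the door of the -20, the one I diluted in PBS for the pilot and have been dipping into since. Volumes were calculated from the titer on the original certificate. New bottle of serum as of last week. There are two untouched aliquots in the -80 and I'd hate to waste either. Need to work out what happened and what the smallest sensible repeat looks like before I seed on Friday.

Your working tube has most likely lost infectivity. Adenovirus keeps poorly when diluted in PBS and repeatedly thawed, especially in a freezer door, so your real MOIs were probably far below the calculated ones. With A549 failing, the mouse wells tell you nothing yet. Serum inhibition is a distant second.

One aliquot can settle this without being wasted:

1. Seed A549 in a 24-well plate on Friday, aiming for 70% confluence at infection.
2. On infection day, thaw one aliquot on ice. Split the remainder, undiluted, into single-use tubes at -80. One refreeze costs little.
3. Run duplicates of uninfected cells, old virus and fresh virus at MOI 10. Add fresh virus in the old serum if any remains.
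4. Infect for two hours in a small volume with 2% serum, top up, and read at 24 and 48 hours.

If only fresh virus works, bin the working tube. If it works only in old serum, change lots. If everything fails, try new A549 and titer the stock before touching the last aliquot. Check too that you calculated from infectious units, since particle counts are often 10 to 100 times higher.

Return to CT26 and MC38 once A549 works. Both take up Ad5 less readily and support little replication, so modest GFP and healthy monolayers are plausible even with good virus.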